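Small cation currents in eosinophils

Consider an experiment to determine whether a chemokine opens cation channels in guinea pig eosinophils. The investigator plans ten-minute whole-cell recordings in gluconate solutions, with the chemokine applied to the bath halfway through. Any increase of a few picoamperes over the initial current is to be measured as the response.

Such records sum every conductance that develops after break-in. In mouse and human neutrophils dialysed with ATP, an anion current grows within minutes, and gluconate carries it with about one-sixth of chloride's permeability. Eosinophils cannot be presumed exempt.

Record several cells through the full protocol, substituting NMDG for permeant cations at equal osmolarity and normal ionic strength, with 100 µM free zinc. If growth is negligible, proceed. Otherwise test 100 µM NPPB, supported in gluconate only by experience, against vehicle. Keep it if it removes the growth and spares the response; failing that, use amphotericin perforated patch.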